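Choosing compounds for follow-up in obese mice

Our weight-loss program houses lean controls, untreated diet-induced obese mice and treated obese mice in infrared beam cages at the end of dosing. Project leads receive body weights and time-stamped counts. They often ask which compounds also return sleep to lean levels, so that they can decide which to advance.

1. Do not rank compounds on sleep inferred from beam silence. This scoring can remove the excess sleep of obese mice, so an ineffective compound may appear to leave animals sleeping like lean controls.
2. Do not seek reassurance from other thresholds. Cutoffs of 20, 30, 40 and 50 seconds all fail to reproduce the EEG picture.
3. Release the counts as locomotor activity, per mouse, by light phase and two-hour bin. Mark sleep as undetermined, because diet can alter it without altering activity to match.
4. Base the decision on EEG/EMG in all three groups. Confirm that untreated obese mice sleep more than lean ones, since restoration requires a difference to restore.
5. Track weight in the untreated animals. Tethers combined with sparse cages can prevent normal gain and undermine the comparison.
6. Qualify any cheaper screen against simultaneous EEG in every group and phase. Compute proxy minus EEG sleep per mouse, and require group differences in mean bias to be small relative to the expected effect. The evidence is limited to male C57BL/6J mice and supplies no correction factor.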